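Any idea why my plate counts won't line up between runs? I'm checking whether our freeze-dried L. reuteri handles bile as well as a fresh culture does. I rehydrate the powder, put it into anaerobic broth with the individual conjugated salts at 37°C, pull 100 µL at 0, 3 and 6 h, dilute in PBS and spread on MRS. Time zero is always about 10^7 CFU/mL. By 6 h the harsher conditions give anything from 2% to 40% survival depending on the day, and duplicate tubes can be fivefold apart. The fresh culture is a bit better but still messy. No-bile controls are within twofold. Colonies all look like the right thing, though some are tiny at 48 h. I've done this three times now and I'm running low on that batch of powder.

My best bet is that bile-injured cells are recovering inconsistently on your plates. The tiny colonies fit that, and freeze-drying adds membrane damage. Fivefold gaps between duplicates suggest uneven sampling as well. I'd tackle these in order:

1. Injured cells are being missed. Plate within 15 minutes of diluting, using peptone saline and MRS both supplemented with 0.05% cysteine. Incubate anaerobically and count at 48, 72 and 96 hours, including the tiny colonies. If late counts close the gaps, recovery was the problem.
2. Your 100 µL isn't representative. Cells clump in bile, and glycodeoxycholate or deconjugated salts can precipitate as the pH falls. Look for haze or slowly filling tips, and vortex for 30 seconds. Better still, set up a 1 mL tube per time point and dilute the whole thing with 9 mL. If your broth is GAM, 0.1% glycodeoxycholate can also gradually set it, so tilt those tubes at 3 and 6 hours. If they thicken, discard those counts and try 0.05%, checking that it stays liquid.
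3. The exposure varies. Small pH differences greatly change killing by glycine conjugates. Buffer with 100 mM MES at pH 6.5, split duplicates from one inoculated mix, and measure the final pH.
4. The starting cells differ between days. Warm the powder container before opening, divide it into dry, sealed single-use portions, and always rehydrate identically, say for 30 minutes at room temperature in bile-free broth. Harvest fresh cultures at a fixed age.

Before using more powder, run fresh culture in your harshest salt with three tubes, making three independent dilution series from each. Disagreement within a tube points to sampling or plating, while disagreement between tubes points to exposure. If the harshest condition stays erratic, halve the concentration or use the 3 hour point, since steep killing magnifies small differences.

Then run powder and fresh culture side by side on three days and compare log reductions. At 10^10 CFU/g, just 50 mg of powder inoculates 50 mL, so one rehydration can cover a day's panel.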